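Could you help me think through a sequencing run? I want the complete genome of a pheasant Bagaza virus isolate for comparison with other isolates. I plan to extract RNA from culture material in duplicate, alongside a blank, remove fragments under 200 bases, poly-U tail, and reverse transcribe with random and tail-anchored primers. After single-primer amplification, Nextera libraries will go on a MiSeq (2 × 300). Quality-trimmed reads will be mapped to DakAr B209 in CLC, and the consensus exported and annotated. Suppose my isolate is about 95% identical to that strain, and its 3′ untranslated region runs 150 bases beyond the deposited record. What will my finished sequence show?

The detail that matters is that your consensus comes from mapping to a reference shorter than your genome. A standard mapping consensus is built along the reference coordinates, so reads overhanging the last base are clipped, and reads lying wholly beyond it stay unmapped. The 5% divergence is well within what the mapper tolerates, but the extra 150 bases have nothing to align to.

Your finished sequence should therefore show the full polyprotein coding region with your isolate's own substitutions, about 95% identical to DakAr B209, but it will stop where that record stops. It will look complete while lacking the last 150 bases, and would wrongly suggest that both 3′ regions end at the same place.

The missing sequence should still be in your reads, because poly-U tailing and anchored priming capture the 3′ end. Assemble the reads de novo, or extend the consensus using the clipped overhangs, then remap to that longer sequence. Locate the junction with the added tail, trim the tail and primer, and confirm the terminus by 3′ RACE, since Nextera coverage thins at fragment ends.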